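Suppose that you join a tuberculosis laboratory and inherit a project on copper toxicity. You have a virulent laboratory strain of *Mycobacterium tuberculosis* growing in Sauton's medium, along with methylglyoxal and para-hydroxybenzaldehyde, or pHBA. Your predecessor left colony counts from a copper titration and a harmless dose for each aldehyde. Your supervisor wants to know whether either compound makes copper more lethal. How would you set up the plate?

Give each aldehyde its own schedule: pHBA goes in 24 hours before copper, and methylglyoxal goes in with copper. You may want to pretreat with both, reasoning that damage to copper defenses needs a head start. But timing can reverse the effect. After methylglyoxal pretreatment, expect more survivors than with copper alone. Adding everything together also fails, because simultaneous pHBA appears to protect. Both compounds seem to impair copper binding by the metallothionein MymT, so even a common target cannot tell you when to dose.

On day −1, dilute washed, declumped cells to an OD580 of 0.08 in Sauton's medium, at about 200 µL per well. Add 1.2 mM pHBA to its wells, and leave the methylglyoxal wells alone. On day 0, add CuSO4, and give the methylglyoxal wells their freshly diluted, nontoxic dose at the same moment. Use several copper concentrations around 30 µM, since the partially lethal dose moves between runs.

Each schedule needs untreated, copper-only and aldehyde-only controls that have spent equally long in the medium. After 10 days at 37°C, plate from undiluted through about 10⁻⁶, so that you can count a change in either direction.

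Now, for each schedule and copper dose, calculate:

I = log10(combination / aldehyde only) − log10(copper only / untreated).

A negative value means sensitization, and a positive value means protection. Believe it when aldehyde alone leaves counts unchanged, copper alone leaves countable survivors, and the sign repeats independently. Counts below detection give only bounds. Always state the schedule beside the result.

Replicated survival assays support the sensitizing schedules, but only in one strain background in culture. The protection is unexplained, and its size is unknown. Whenever you change the aldehyde, strain or medium, run both timings side by side before deciding that a compound does not sensitize.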